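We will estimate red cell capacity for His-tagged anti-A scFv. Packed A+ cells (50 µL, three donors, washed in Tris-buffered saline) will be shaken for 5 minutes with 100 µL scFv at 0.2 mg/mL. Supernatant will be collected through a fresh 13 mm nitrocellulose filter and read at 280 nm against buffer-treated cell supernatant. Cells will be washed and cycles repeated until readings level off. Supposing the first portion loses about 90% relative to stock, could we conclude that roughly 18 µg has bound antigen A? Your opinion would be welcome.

Your first portion contains 20 µg of scFv, or roughly 0.7 nmol. The cells number roughly 500 million, with up to about a million A sites each, so they could hold around 20 µg. An 18 µg loss is therefore plausible, but other sinks compete.

Tube walls would take roughly a microgram or less, and nonspecific sticking to washed cells should be modest for a well-folded scFv. Neither is likely to explain 90%.

The filter easily could. Nitrocellulose binds roughly 80–100 µg of protein per square centimetre, and a 13 mm disc offers about one square centimetre, several times the capacity needed for your entire portion. Binding is fast, and your buffer has no blocking protein. Each fresh filter restores that capacity, so readings could stay low, or level off, regardless of whether the cells are saturated. The cell-only blank cannot correct for this.

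You could not conclude that 18 µg bound antigen A, because you would probably see a similar loss with no cells at all. Clear the supernatant by spinning twice instead, or use a low-binding filter with verified recovery. Run scFv without cells through the whole procedure, and take the extra depletion by A cells over group O cells as specific binding.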